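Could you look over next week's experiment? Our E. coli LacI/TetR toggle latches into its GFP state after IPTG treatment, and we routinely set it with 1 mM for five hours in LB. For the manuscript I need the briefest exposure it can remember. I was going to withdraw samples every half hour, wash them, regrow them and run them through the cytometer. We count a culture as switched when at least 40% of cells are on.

That schedule would give you the minimum at 1 mM, which could be several times the shortest pulse the circuit can store. A dose that is ample over five hours may be far too weak over minutes, and a fivefold increase can bring hours down to roughly 30 minutes. How widely that holds is uncertain, so measure it in your strain.

1. Test 1, 2.5, 5 and 10 mM IPTG, each for 15, 30 and 60 minutes and five hours. Watch for slowed growth.
2. Wash twice and regrow without IPTG for several doublings. Treat a construct without the feedback repressor alike, and confirm that it goes dark.
3. Gate against untreated cells, because pulsed cells can be dim, and find the earliest time reaching 40% at each dose.
4. Keep raising IPTG until it brings no benefit or becomes toxic, then sample more finely near the shortest successful pulse.
5. Confirm that the state lasts under your intended culture conditions.

In the manuscript, quote the duration alongside its concentration, the percentage on and the time since washing.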